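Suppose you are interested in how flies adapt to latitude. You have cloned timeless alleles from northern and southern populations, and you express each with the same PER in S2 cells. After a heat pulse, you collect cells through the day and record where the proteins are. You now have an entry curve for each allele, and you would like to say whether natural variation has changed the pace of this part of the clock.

Ask first what sets the pace in your dish. TIM brings PER into the nucleus by binding importin α1, and you have induced plenty of cargo while leaving the cell to supply the carrier. If the carrier is scarce, entry will be late and partial, and different alleles may look identical. The supply seems to vary among S2 sublines, although that rests mostly on inference.

So test your own cells. Give your reference PER and TIM either empty vector or constitutively expressed importin α1. Use the full-length protein, because it needs its importin-β-binding domain to deliver cargo. Sample hourly through four hours, then at six and eight. Does entry begin sooner, or reach more cells? Then import capacity was limiting, and you should compare your alleles with a fixed dose of importin. Keep wells without it, too, as a surplus might cover up a weak allele.

Could some of the wait still be a timer? Certainly. But extra importin α1 appears to leave a fly's period unchanged, so the culture's bottleneck need not be the animal's. For that claim, examine pacemaker neurons.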